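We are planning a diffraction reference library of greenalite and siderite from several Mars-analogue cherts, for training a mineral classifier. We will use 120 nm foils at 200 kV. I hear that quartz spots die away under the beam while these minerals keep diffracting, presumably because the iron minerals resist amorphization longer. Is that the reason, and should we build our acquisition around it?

That is plausible but unconfirmed. Electrons can amorphize quartz, and the behaviour you describe is reported for at least one chert, although an individual clean pattern may just lack overlapping quartz.

Early patterns could teach your classifier quartz and double-diffraction spots, so run a timed exposure on spare grains from each rock. Where quartz clears and the mineral's own reflections stay unchanged, archive post-exposure patterns. Elsewhere, use low-dose nanobeam patterns of foil-spanning grains. Admit greenalite entries only with the 7.2 Å spacing, roughly 23 Å superlattice and supporting X-ray spectra.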